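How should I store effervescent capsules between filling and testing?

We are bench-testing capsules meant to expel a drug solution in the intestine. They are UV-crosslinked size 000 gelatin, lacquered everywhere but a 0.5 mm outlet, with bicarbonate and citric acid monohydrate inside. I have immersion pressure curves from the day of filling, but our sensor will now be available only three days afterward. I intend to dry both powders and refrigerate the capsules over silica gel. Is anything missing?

Your outlet is bare gelatin, and it is soaking throughout the pressure rise. It probably grows weaker all that time, so anything that delays the gas also lowers the burst pressure. Because lacquer admits little water, the reaction relies partly on the water in the monohydrate. Remove that and you should expect to lose more than half your pressure.

For three days, control the air instead.

1. Weigh 1.2 parts bicarbonate per part of undried acid, about 420 mg in total per capsule.
2. Mix and fill in a nitrogen-purged box at 15–19% relative humidity, and seal the seams there with UV-curing glue.
3. Close the foil pouches inside the box, then heat-seal them.
4. Leave them at room temperature. Both the refrigerator and silica gel make shells brittle.

They should burst about as hard as fresh ones, only later. If timing must hold too, keep those handling conditions and make all of these changes.

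1. Vacuum-dry the acid at 55 °C for three nights.
2. Swap the lacquer next to the powder for a more water-permeable polyurethane. This helps only together with the following coat.
3. Dip the body and outlet three times in a 7% ethanol solution of an enteric polymer that dissolves above pH 5.5. Shielding the outlet matters most, and can at least double the pressure.
4. Give the capsules 30 minutes in simulated gastric fluid, then move them to intestinal fluid. Around an hour in acid risks rupturing the shell.

These recipes rest on limited bench work, so record curves for at least five fresh and five stored capsules. Note assembly humidity, lag, slope and where each fails. Caked powder and perforated walls point to reaction in storage, while a long wait with intact walls points to water shortage. Check the absolute pressure against your requirement, since a stable batch can still be too weak. Without the enteric coat, do not count on two weeks of storage, even with dried acid.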